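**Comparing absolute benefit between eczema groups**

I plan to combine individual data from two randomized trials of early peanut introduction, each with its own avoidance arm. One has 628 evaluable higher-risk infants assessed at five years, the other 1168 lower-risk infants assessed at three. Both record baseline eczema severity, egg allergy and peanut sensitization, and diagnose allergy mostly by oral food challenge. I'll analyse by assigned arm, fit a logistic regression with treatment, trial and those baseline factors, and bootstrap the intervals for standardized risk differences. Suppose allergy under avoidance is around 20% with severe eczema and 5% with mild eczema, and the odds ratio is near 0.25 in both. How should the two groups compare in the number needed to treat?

I'll start by turning the odds into risks. With severe eczema, 20% gives odds of 0.25, which treatment cuts to 0.0625, a risk of 5.9%. With mild eczema, the same calculation takes 5% to 1.3%.

Could unrecorded differences between the cohorts mislead me? Each trial has its own randomized avoidance arm, and the trial term absorbs overall differences in baseline odds, including those from assessment age. To erase the contrast, the mild group would need several times its stated risk. Even complete prevention there would give only a five-point benefit. I'd check trial-specific estimates, but expect the ordering to hold.

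I also wonder whether eating peanut does something besides preventing allergy, such as temporarily desensitizing children so that they pass the challenge. That would have to explain much of the benefit, selectively in severe eczema, to close the gap. Protection from early introduction is generally durable, so this seems unlikely.

I therefore expect absolute reductions of about 14.1 and 3.7 percentage points, giving a number needed to treat of about 7 with severe eczema and 27 with mild eczema, nearly a fourfold difference. I'd bootstrap within trial and arm, then invert the risk-difference limits, expecting a wider interval for mild eczema.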